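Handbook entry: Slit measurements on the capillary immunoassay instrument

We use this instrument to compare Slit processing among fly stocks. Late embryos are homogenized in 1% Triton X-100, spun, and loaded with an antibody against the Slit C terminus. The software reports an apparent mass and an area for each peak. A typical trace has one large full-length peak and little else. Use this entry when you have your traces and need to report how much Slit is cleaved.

These traces come from protein that dissolved and stayed in the supernatant. As on a Western blot, a poorly extracted fragment is undercounted, so a missing C-terminal peak cannot measure cleavage.

1. Inspect both 40 and 80 kDa, allowing for sizing differences in capillaries. Labs disagree for unknown reasons. On blots, the fragment can be clear near 80 kDa without collagenase, or rarely visible until collagenase reveals it near 40 kDa. Check your own preparation, recording the buffer and clearing spin.
2. Run an N-terminal antibody, because the roughly 150 kDa fragment indicates cleavage even without its partner. Check any 80 kDa signal in amontillado protease mutants, where it should nearly vanish.
3. If neither C-terminal size appears, dissociate about 75 embryos in 500 µL of M3 medium with about six loose Dounce strokes, without twisting. Calibrate by blotting the medium. Aim to release Slit without tubulin, which suggests cell damage.
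4. Spin at 4,000 × g for five minutes and assay the medium, since fragments may be released there. Any concentrator needs a cutoff well below 40 kDa.
5. Wash the cells in PBS and resuspend in 20 µL of PBS. Add 2 µL of 10 mg/mL type VII collagenase for 20 minutes at room temperature. Include a matched sample without enzyme to isolate the effect of digestion.
6. Spin at 4,000 × g for seven minutes and assay the supernatant and lysed pellet. A fragment seen only after digestion is consistent with matrix retention, although degradation remains possible.
7. Treat soluble full-length Slit with collagenase to check that the enzyme does not create the fragment. Also blot a hot SDS extract of the detergent-insoluble pellet to see what clearing removed.

Report fragment / (fragment + full-length) as the steady-state cleaved fraction only if both forms are recovered and detected comparably.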